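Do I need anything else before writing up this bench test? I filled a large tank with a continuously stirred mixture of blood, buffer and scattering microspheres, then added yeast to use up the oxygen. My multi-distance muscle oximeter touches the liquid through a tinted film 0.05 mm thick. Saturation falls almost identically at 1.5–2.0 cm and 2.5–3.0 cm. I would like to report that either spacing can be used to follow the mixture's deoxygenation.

Best answer: A hurried warning that both falls are probably blunted would misdescribe your tank. That concern arises on a limb, where millimetres of fat add a slowly changing signal to both spacings. Your liquid is uniform and covered only by thin film. The tint shifts the intercept of log amplitude against distance while barely affecting the slope used to calculate saturation.

Go ahead and subtract final from initial saturation at each spacing, report both falls, and conclude that either spacing serves in this setup. No analysis of layer thickness is needed.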